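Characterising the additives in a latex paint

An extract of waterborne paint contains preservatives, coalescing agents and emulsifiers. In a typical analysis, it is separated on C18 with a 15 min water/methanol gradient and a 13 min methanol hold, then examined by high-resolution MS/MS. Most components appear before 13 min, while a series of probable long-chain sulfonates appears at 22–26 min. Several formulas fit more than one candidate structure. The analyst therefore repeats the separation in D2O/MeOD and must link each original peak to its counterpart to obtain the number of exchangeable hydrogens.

Retention times transfer well only for part of such a chromatogram. Surfactants with a polar head and a long apolar tail that normally leave during the isocratic hold can elute as much as ten minutes or so earlier in deuterated solvents. They collect as sharper peaks near the end of the gradient, where a search at the original time will miss them. Steep gradients probably conceal solvent differences that a hold exposes, although the mechanism is unestablished and pKa arguments can predict the wrong direction.

First, classify each peak by structure and by elution in the gradient or hold. Assign gradient peaks a provisional tolerance of ±0.4 min.

Second, and most importantly, extend acquisition and matching for all hold peaks from about two minutes before the gradient ends to beyond their normal retention. For the paint, this means roughly 13–27 min. The sulfonates should be sought first at 15–18 min, but the later portion remains necessary because some compounds do not move.

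Third, calculate the precursors. With n hydrogens on oxygen, nitrogen or sulfur, [M+D]⁺ exceeds the normal ion by (n+1) × 1.00628, and [M−D]⁻ by (n−1) × 1.00628. Use an isolation width near 1 m/z, and distinguish a single deuterium shift from the carbon-13 peak 0.0029 Da below it. Inclusion lists are advisable because average signal falls by about half.

Fourth, measure standards, including late surfactants, in both solvent systems. Plot one retention time against the other and tighten the two regions independently. This check matters because support for the large shift is limited to one laboratory and column type, and mostly to anionic compounds.

Finally, confirm each pairing through accurate mass, corresponding fragments and coherent movement of the homologous series, allowing for deuterium picked up by fragments in the collision cell. An apparently lost emulsifier calls for inspection of the earlier full-scan data before any extension of the run.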